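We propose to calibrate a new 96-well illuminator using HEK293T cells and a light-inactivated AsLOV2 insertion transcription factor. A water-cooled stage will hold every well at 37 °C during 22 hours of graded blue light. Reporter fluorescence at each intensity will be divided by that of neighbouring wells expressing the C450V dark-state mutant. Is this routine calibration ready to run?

Heating would be most reviewers' concern, but the cooled stage deals with it. Mine is that the denominator is assumed to be unresponsive because one component has been taken away. Residual activity often survives such a removal, and accumulation makes it count. A high-copy T7 plasmid, for example, can produce substantial protein in bacteria with no T7 polymerase, possibly by using the host's enzyme.

If your mutant still senses light, numerator and denominator will fall together. The curve will be flattened, and the illuminator will seem less effective than it is.

The error could be large, because C450V can switch about twentyfold overnight in a construct whose parent switches about 150-fold. I would substitute Q513L, which can remove that response. The evidence from different labs conflicts, so first run one validation plate with Q513L, the parent and the factor without AsLOV2, in darkness and at your highest intensity for 22 hours. Subtract plain-cell autofluorescence. Start the calibration once Q513L shows a dark/light ratio near one and output comparable to the unilluminated parent's.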